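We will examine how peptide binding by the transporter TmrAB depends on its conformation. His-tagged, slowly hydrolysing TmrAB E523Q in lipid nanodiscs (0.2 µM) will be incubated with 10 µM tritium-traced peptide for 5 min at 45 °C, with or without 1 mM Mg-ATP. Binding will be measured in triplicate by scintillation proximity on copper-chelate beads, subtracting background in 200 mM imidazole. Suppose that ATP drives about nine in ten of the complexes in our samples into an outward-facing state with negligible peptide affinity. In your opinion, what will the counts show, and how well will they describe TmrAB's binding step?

The background-subtracted counts with Mg-ATP should fall to roughly one tenth of those without it. This should give a good description of how TmrAB's peptide binding depends on conformation: the inward-facing transporter binds peptide, and the ATP-bound, outward-facing transporter does not.

Scintillation proximity mainly detects tritium held close to the bead, so the specific signal follows the amount of peptide bound to captured transporter. Imidazole prevents His-tag capture, allowing the signal from free peptide and peptide stuck to beads to be subtracted. Peptide is in fiftyfold excess over TmrAB, so its free concentration barely changes. The remaining tenth of the complexes should therefore have the same occupancy as before, whether or not 10 µM is saturating. Nanodiscs also have no lumen in which transported peptide could accumulate and add counts.

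One might ask whether E523Q is a fair stand-in for the normal protein. To mislead here, it would have to alter the peptide site or prevent normal ATP-driven closure. However, the substitution removes the catalytic glutamate's charge in a nucleotide-binding domain, far from the peptide cavity in the transmembrane domains, and leaves the main ATP-binding contacts in place. A modest change in ATP affinity would matter little, since 1 mM already converts nine in ten complexes. Both conditions also use the same mutant, so any small shift in peptide affinity is shared. The mutation's main effect is to prolong a state that the wild type passes through briefly, which is what makes the measurement possible.

The design is sound for its purpose. Report the triplicates as a percentage of the ATP-free signal, and attribute the residual 10% or so to complexes that remain inward-facing. The drop shows that ATP binding switches off peptide binding.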